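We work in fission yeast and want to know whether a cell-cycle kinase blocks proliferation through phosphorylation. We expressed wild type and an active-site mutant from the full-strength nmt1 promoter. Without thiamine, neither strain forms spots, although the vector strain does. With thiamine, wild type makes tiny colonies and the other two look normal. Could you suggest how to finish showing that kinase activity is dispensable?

Your thiamine plate suggests that activity matters. Repressed nmt1 still leaks, which may supply enough active kinase to inhibit growth, while full expression can make a feeble mutant inhibitory too.

Maintain fresh, independent transformants with thiamine, wash them, equalize their densities and spot serial dilutions on both media. Treat thiamine as the low-dose condition and compare the constructs there first, against the vector. Reproducible inhibition by wild type alone supports catalytic dependence. This reasoning is borrowed from limited budding yeast evidence, so confirm mutant expression and measure its residual activity.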